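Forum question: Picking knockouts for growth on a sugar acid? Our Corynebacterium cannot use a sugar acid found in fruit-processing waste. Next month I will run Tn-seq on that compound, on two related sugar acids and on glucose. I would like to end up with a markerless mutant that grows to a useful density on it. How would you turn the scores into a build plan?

Best answer: Start with the top deletion, but check its growth, because barely growing mutants can dominate when the rest cannot grow. If it is poor, try adding a weakly positive regulator's deletion. Prefer one strongly enriched on a related sugar acid, neutral on glucose and near catabolic genes. Don't reject it for failing alone: in a Ralstonia strain, two individually inadequate repressor deletions together give robust glutarate growth. Whether that extends to your organism is unknown, so compare the double, both singles and wild type, then keep the simplest adequate strain.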